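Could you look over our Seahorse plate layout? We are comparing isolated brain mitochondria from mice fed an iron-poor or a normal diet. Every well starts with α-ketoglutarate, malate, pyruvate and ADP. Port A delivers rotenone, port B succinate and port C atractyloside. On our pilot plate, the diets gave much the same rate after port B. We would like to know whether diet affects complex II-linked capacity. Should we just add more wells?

Each reading on a plate comes from everything added to the well so far, so your succinate rate is measured with α-ketoglutarate still present. Through aspartate aminotransferase, which rotenone does not block, it favours formation of oxaloacetate, a complex II inhibitor. Brain mitochondria can lose two fifths or more of their rate this way, concealing a modest difference. Extra wells would only measure the suppressed rate more precisely.

Change the starting mix to 10 mM glutamate, 2 mM malate, 10 mM pyruvate and 2 mM ADP, since glutamate removes oxaloacetate. Inject rotenone to about 1.5 µM and succinate to 10 mM, titrating for your plates. Compare the diets in these wells, and confirm with glutamate wells that receive succinate before rotenone.

Keep some wells from each preparation on the old mix, because the evidence is limited and the mechanism unconfirmed. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). It may vary with diet, so do not rescale the pilot. Treat that plate as inconclusive.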